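Two hours after a foreign polymerase is switched on in yeast, silenced DNA still shuts it out almost completely. Under continuous exposure, much of that protection vanishes, possibly because the enzyme exploits brief openings over generations.

Anaplasma bacteria are counted by the compartments they occupy in cultured cells. These start emptying within a day, so late counts run low unless release is blocked. Both measurements lose their signal through waiting.

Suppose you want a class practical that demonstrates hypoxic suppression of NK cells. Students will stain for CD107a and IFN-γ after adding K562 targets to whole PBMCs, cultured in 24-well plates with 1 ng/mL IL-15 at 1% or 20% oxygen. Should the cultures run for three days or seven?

Here again there is one reading, and time beforehand for a difference to erode.

| Case | Early signal | What erodes it |
|---|---|---|
| Yeast | Strong silencing | Leakage |
| Bacteria | Full compartments | Release |
| NK cells | Lower hypoxic responses | Probably control division, for IFN-γ |

Students reading late would conclude that hypoxia does no harm. Unlike bacterial release, this drift has no established blocker, so timing is the remedy.

Choose three days. Both responses are then suppressed, whereas by day 7 degranulation has equalised and IFN-γ is higher in hypoxia, although killing is still impaired. Keep the PBMCs whole, since enriched NK cells show little difference with these targets. Challenge for five hours at the culture's oxygen level, and subtract unstimulated values before comparing arms.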